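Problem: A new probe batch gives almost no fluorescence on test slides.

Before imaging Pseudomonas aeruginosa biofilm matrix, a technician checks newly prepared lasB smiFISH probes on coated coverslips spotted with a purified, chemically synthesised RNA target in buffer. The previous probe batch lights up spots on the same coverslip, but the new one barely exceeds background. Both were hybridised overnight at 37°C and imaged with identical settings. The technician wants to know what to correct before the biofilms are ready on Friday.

Troubleshoot the probe reagents in the normal way. In real matrix, good probes can fail because extracellular DNA covers the RNA, and a carefully dosed DNase I pretreatment is then the remedy. These spots consist of synthetic RNA with no matrix DNA, so that treatment has nothing to uncover. The old batch's signal confirms that the target is present and reachable.

1. Check the order sheet. The primary probes must be antisense to the spotted target and carry the extension that matches your fluorescent FLAP.
2. Confirm the stock concentrations and dilutions, and make sure the dye suits the laser and filters.
3. Repeat the annealing with a fresh, light-protected FLAP aliquot. Run the product beside free FLAP on a non-denaturing gel, where a slower fluorescent band indicates duplex formation.
4. Test the new primary probes with the old FLAP, and the old primary probes with the new FLAP, to identify the faulty component.

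Replace whichever reagent fails, and accept the batch once its spots are about as bright as those of its predecessor.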